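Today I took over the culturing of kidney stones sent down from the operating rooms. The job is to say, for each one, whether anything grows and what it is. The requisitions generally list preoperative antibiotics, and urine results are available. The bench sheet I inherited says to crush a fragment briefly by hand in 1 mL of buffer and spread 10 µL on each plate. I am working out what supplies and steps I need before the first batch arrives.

The antibiotics and the tiny plated volume catch my eye together. There may be few survivors, and each plate sees just a hundredth of the tube. If the liquid holds 100 colony-forming units (CFU) per mL, I expect one colony, and chance alone will sometimes give me none. Any cells still buried in lumps of stone make an empty plate more likely. Heavily colonized stones will usually grow regardless, but for sparse ones the crushing step can decide my report.

I will therefore replace the hand crush with bead beating. I do worry about damaging cells, but one brief burst seems to liberate more than it kills, for Gram-negative bacteria, Gram-positive bacteria and yeast alike.

First, I will use surplus stone to find the least beating that produces a slurry, starting from 15 seconds at around 8,000 rpm. Then I will weigh each specimen, put it in a reinforced tube with metal beads and 1 mL of sterile buffer, and beat it once. Phosphate-buffered saline containing 30% glycerol will do. Every batch gets a blank tube.

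Next, 10 µL goes onto blood agar and 10 µL onto MacConkey agar, followed by 48–72 hours at 37°C under 5% carbon dioxide. I will multiply colonies by 100 for CFU/mL and identify even a solitary one. Finding the same species in the patient's urine will reassure me. Growth in the blank, or an environmental species absent from the urine, will make me suspect contamination.

The old procedure may lose something like one positive in four, though the support for that number is slim. To see for myself, I will split the early stones into equal masses, allocate them randomly to the two procedures, and tally which way the disagreements run. My negatives will say “no growth under these conditions,” since anaerobes and some fastidious organisms will still escape me.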